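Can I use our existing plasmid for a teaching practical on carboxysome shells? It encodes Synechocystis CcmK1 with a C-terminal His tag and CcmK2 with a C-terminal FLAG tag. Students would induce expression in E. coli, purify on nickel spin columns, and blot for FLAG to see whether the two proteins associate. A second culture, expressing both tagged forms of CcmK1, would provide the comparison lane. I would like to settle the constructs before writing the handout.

**Best answer:** Yes, use it as it is. Tag placement is a problem for Synechocystis CcmK3 with CcmK4, where labelling the same end of both proteins weakens the co-purification signal enough that you could overlook real association. Your plasmid encodes CcmK1 and CcmK2, and with both C-termini tagged, that pair gives a signal on a par with the self-pairing control. Recloning would therefore fix nothing. Have the students confirm that the His-tagged protein is in their eluates and compare the two FLAG lanes as planned, and write the handout around the plasmid you have.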